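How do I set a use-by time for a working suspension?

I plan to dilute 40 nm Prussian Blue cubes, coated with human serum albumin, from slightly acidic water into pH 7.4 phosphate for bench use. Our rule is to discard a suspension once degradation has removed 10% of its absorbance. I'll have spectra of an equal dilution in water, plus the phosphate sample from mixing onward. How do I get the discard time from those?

Use the phosphate spectrum taken right after mixing as your starting point. With the pH held steady, divide each later absorbance at 690 nm by that initial one and find when the ratio reaches 0.90.

If you start from the water spectrum, every batch will seem to expire within seconds. That is how quickly this buffer blue-shifts your particles' peak and cuts it by roughly a fifth, through a reversible acid-base reaction. The decomposition your rule concerns unfolds over hours. Put the 0.90 crossing time from the phosphate series on the label.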